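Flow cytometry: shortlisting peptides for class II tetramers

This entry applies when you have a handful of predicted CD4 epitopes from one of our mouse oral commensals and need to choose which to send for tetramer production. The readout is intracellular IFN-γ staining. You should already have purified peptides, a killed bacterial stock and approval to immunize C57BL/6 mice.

1. Immunize each group with one peptide, giving 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. This expands the relevant cells. Whole-bacteria immunization probably spreads the response so widely that useful specificities can sink into staining background.

2. Include adjuvant-only mice, because bacteria can stimulate cytokine production without peptide priming.

3. Harvest draining nodes and spleen on day 12. Mix purified CD4 cells with naive splenocytes, labeled for exclusion, to supply antigen presentation.

4. Stimulate separately with killed bacteria, peptide, irrelevant peptide, medium and a positive control. The bacterial condition matters most because it tests natural processing. Allow several hours before adding brefeldin A, which can impair presentation.

5. Subtract medium frequencies and require both bacterial and peptide responses to exceed control-mouse values. Peptide reactivity alone establishes only immunogenicity.

6. Check bacterial dose and timing against your controls, since this procedure is adapted from limited ELISpot evidence.

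7. Validate two tetramers, if affordable, in colonized and sham mice, because presentation in culture does not guarantee priming during colonization.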